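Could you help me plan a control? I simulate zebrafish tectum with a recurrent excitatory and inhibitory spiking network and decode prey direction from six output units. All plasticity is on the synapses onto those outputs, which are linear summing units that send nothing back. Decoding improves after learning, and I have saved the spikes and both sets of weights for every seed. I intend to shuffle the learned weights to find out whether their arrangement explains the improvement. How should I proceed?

Your shuffle is the right test. It becomes unreliable when plasticity acts inside a recurrent circuit, shifting the excitation/inhibition balance and fitting inhibition to each neuron. Rearranging those weights can wreck the dynamics, so one needs an untrained random network at the final balance for comparison. Your learning happens only on linear outputs with no feedback. The tectal network fires the same spikes whatever you do to those weights, and its balance never moves.

I would proceed as follows.

1. Divide the prey presentations into a decoder training set and a test set. Keep the test presentations separate from those used during plasticity, and use the same split throughout.

2. Pass the saved spikes through the initial and learned weights to obtain the six output signals for each condition. You do not need to simulate the recurrent circuit again for these presentations.

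3. For each output unit, shuffle its learned weights among its inputs, treating excitatory and inhibitory sources separately. This preserves its weight values while erasing which neurons they belong to. Make many independent shuffles and compute their output signals too.

4. Fit a fresh decoder for every set of weights, using the same standardization and regularization procedure. Reusing the old decoder would confuse a changed code with lost information.

5. Score the test set and average over shuffles within each seed. Then calculate (trained − shuffled) / (trained − initial), and report an interval across seeds alongside the three accuracies.

You can read the result in the normal way. If shuffling returns accuracy to about its starting level, the gain depends on which tectal neurons each output has learned to weight. If accuracy barely falls, the new weight values work about equally well in any arrangement. In either case, your conclusion concerns the output projection on this prey direction task, because the recurrent connections did not learn.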